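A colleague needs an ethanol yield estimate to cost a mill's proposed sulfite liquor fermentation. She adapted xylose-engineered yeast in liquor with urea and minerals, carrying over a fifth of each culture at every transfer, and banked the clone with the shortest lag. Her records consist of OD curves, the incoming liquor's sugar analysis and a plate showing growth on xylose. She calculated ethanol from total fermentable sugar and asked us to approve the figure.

The figure should wait until she measures residual xylose and ethanol in concentrated process medium. Her calculation counts xylose, which yeast reaches only after hexoses and acetate. Adaptation solely on lean supplements can give tolerant clones that stop earlier, and neither a short lag nor a xylose plate rules that out.

If her clone finishes the xylose, she can use its measured yield. Otherwise, she should cost only the sugar consumed and repeat the adaptation with 10 g/L yeast extract in most lines. This helps cultures grow through the xylose phase. She should also replace the large carryover, which shelters unadapted cells, with a starting OD600 of at most 0.1, and confirm xylose depletion before transferring.

Isolates from all lines should then compete in separate flasks of strong liquor with urea and minerals, judged on leftover xylose and biomass before lag. Some extract-evolved clones keep using xylose there, so extract need not become a plant expense. That outcome is not well established across strains, and the costing should rest on her chosen clone's measured performance.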